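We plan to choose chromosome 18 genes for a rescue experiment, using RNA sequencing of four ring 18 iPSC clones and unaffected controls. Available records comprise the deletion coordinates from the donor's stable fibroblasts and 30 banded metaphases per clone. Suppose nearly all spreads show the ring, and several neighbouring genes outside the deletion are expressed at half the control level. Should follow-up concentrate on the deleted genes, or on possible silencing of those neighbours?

That choice will wait until dosage is measured in the sequenced cultures. Ring-bearing iPSCs can develop additional losses and gains that banding greatly understates, even when the donor's fibroblasts are stable. Genes that appear silenced could simply be missing a copy.

We will divide every harvest between RNA and DNA extraction and run a CGH + SNP array for each clone, since siblings can differ. Each profile will be read against the donor's and the metaphases. We will also inspect it for replacement of the ring by a second copy of the normal homologue, and for trisomy 12 or 17.

Matching clones will retain the donor coordinates. For altered clones, we will first try relabelling, converting calibrated log2 ratios against a two-copy reference to mean copies with C = 2 × 2^L. Clones that remain ambiguous will be replaced with verified ones.

We will pursue silencing only where expression is lower than measured dosage accounts for. Otherwise, rescue will focus on underexpressed genes deleted in both the donor and the clones.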